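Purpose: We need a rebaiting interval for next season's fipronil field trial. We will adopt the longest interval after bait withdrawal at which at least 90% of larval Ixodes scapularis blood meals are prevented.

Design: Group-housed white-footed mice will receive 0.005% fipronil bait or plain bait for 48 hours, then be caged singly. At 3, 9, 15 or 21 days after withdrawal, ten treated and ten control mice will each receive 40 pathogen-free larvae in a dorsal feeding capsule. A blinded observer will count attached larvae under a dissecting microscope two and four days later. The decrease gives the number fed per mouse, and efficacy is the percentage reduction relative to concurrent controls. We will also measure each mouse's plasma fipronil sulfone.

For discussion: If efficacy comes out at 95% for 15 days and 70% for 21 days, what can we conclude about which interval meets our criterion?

A larva that is attached on day two and gone on day four may have engorged and dropped off, or it may have been poisoned and fallen off unfed. Our subtraction calls both a blood meal. In controls that is probably a fair approximation, but in treated mice it can count the very outcome we want as a failure.

The error is also likely to change with the interval. Soon after baiting, high fipronil sulfone levels should kill many larvae before our first count, so they never enter the subtraction. As levels fall, we expect slower killing, with more larvae still attached on day two and dying by day four. Suppose controls lose 30 larvae between counts and treated mice lose nine. We would report 70%, but if six of those nine died unfed, the true efficacy would be 90%. The apparent decline at 21 days could therefore reflect slower killing with adequate protection.

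Larvae still attached on day four are ambiguous too. Some may be dead in place, while others may be alive and finish feeding later. We score both as unfed, so if a low dose delays feeding, we could overstate efficacy, including the 95% at 15 days.

The capsules and single caging largely remove grooming as an explanation for losses. Uneven bait intake during group housing could add scatter, but our plasma measurements should reveal that. Neither plasma levels nor blinding, however, can tell us what happened to a missing larva.

On those numbers, we could call 15 days promising, but we could not conclude that 21 days fails or that 15 is the longest interval meeting our criterion. We can be sure the count is ambiguous, though we cannot yet say how large the error would be. Before running the study, we should change the endpoint to engorged larvae recovered from each capsule, collecting daily until feeding has ended and scoring dead, unfed larvae separately. We should choose the rebaiting interval from those counts.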